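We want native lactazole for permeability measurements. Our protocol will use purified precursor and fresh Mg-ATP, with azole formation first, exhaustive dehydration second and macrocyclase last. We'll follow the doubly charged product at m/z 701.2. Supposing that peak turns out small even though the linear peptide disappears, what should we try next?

Look at the stage you are driving hardest. An intermediate left in reactive conditions, with no onward route, tends to become something else. This may be why microbes making alcohol through an aldehyde can produce more with a slower aldehyde-forming enzyme.

Your stranded intermediate is the linear peptide. It loses an extra water, so successful cyclization falls outside your window and looks like failure.

Extract m/z 692.20. Installing azoles first protects none of the five free serines, and complete dehydration leads mainly to Dha4-lactazole, 18 Da light. Moving macrocyclase into the second stage only swaps this for a product 18 Da heavy, near 710.2. Repeat with every enzyme present from the outset, 1–2 µM each, overnight at 25 °C, and monitor all three ions.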